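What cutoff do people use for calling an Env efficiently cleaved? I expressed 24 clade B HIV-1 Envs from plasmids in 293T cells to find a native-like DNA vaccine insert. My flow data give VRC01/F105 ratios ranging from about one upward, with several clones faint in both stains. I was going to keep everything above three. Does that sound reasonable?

That cutoff could throw away well-cleaved Envs among your faint clones. A shielded CD4 binding site can suppress both stains, even when VRC01 neutralizes the pseudovirus. Restain with 2G12 and PGT121 to learn how much Env is present. After mock subtraction, express PGT151 and each non-neutralizer (F105, b6, 39F) per unit of one marker that binds. Keep PGT151-high, non-neutralizer-low clones regardless of VRC01, letting known cleaved and uncleaved Envs on that scale define high and low. How often the ratio misleads is unknown, so verify rescued clones by plasma membrane immunoprecipitation and blotting.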